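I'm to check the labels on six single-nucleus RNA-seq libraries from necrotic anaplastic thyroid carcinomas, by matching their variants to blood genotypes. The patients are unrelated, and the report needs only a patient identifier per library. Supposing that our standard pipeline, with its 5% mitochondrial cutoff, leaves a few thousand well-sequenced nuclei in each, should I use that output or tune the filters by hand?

Allele loss in tumors is the obvious worry, but unrelated people differ at far too many sites for it to confuse them.

What makes me pause is the fixed limit, which throws profiles away unseen. Such limits can remove a whole class of real cases and leave a skewed remainder. Tumor that was dying in the patient can give mitochondria-rich nuclei, many of them malignant, so I could well be losing most of a library. If I were counting cell types, I would filter near 50% and examine those nuclei.

Could that loss change an identifier, though? Lymphocytes, fibroblasts and cancer cells all descend from the same inherited genome. Even a remainder with no malignant nuclei would point to the right person, and a few thousand nuclei supply ample variants.

I'll use the standard 5% output, pool the reads within each library, and match them to the blood genotypes.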